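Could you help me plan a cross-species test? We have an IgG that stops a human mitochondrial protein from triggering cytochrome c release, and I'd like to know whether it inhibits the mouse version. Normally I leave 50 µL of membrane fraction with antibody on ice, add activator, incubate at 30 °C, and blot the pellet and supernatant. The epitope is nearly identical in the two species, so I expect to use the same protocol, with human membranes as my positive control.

Give the antibody time with the membranes at 30 °C before any activator goes in. The mouse protein may bind slowly and remain mostly free on ice. Warming after activator addition is too late, because release is irreversible and activation may destroy the epitope. Your human control could look perfect throughout. Sequence similarity is no guarantee either, possibly because a nearby loop must move to admit the antibody.

1. Split each species' membranes between ice and 30 °C, with and without antibody. Start with 5 µg per 50 µL for 30 minutes, and expect to adjust this.

2. If you have binding constants, estimate equilibrium occupancy as C/(C + KD) and the time to reach 95% of that as 3/(kon × C + koff). C is the concentration of antibody sites, assumed to be in excess, and is about 1.3 µM here. A KD near 1 µM would therefore leave almost half the target free. Constants from soluble protein at 25 °C are rough guides for membranes and do not apply on ice.

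3. Reserve an aliquot of each mixture, then add activator and run your assay. Carry equally warmed samples without activator, both with and without antibody, to detect activation by heat alone. If the membranes deteriorate when warm, this approach is unsuitable.

4. Run the reserved aliquots on a native gel. More shifted target should accompany stronger inhibition.

5. If the block is incomplete, lengthen the pre-incubation until the shift stops growing, and then increase the antibody. Waiting beyond equilibrium gains nothing.

6. State the pre-incubation temperature, time and concentration with your conclusion. A negative obtained only on ice is inconclusive.

The support for this comes from a single antibody against human and mouse BAK, and the loop explanation is unproven. Your paired cold and warm tubes will show whether it holds for yours.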